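A peptide database search is meant to name the molecule behind each mass spectrum. Only one candidate wins each spectrum, so admitting many unreliable candidates lets near-miss sequences displace correct ones. A peptide can then be present in the sample and absent from the report.

Something similar appears when frog eggs receive equal RNA for two channel subunits, human β2 and mouse β3a. Although β3a works alone, its electrical signature nearly disappears. The reason for β2's advantage is unknown, but both cases show that losing a contest can look like being absent.

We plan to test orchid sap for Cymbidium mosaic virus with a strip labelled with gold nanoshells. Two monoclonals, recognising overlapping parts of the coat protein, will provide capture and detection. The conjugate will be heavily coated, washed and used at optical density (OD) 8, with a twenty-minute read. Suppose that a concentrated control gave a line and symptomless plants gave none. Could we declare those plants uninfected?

Although the antibodies differ, they need the same patch of surface, so one's success can exclude the other.

| Role | Search | Egg | Strip |
|---|---|---|---|
| Contested item | Spectra | Uncertain | Epitopes |
| Favoured rival | Wrong sequence | β2 | Detector, arriving first |
| What is missed | True peptide | β3a | Capture at the line |

A concentrated control might keep enough sites free while sparse virus is covered, so lightly infected orchids could be passed as healthy.

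The negatives cannot yet be trusted. With identical or overlapping epitopes, raising antibody per particle or conjugate per strip can weaken the line, probably through masking, even with washed conjugate and a multivalent virus. Evidence from ordinary gold is mixed, with optima from OD 0.5 to 4–6, and for nanoshells this remains a suspicion. Start by crossing 0.5–2 times the minimum stabilizing loading with OD 0.5–8 at fixed volume, extending the ranges if the best result is at an edge. Use duplicate weak positives in sap and blanks, then retest the plants under the strongest stable condition without background.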